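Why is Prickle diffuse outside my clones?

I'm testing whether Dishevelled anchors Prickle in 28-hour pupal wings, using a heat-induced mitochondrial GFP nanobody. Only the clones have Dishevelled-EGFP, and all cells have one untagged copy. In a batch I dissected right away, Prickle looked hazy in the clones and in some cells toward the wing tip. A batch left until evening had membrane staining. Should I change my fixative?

Keep the fixative for now, because the haze may be your answer. Capturing tagged Dishevelled can override the untagged copy and release Prickle, including in distal cells lacking the target. Membrane staining can return within an hour, and null clones may never show the effect.

Above all, run an hourly series starting immediately after induction (38°C, 90 to 120 minutes, never longer). Score asymmetry as well as membrane signal. Measure cytoplasm with one circle size, avoiding membranes, in each successive cell proximal and distal to the clone. Average by wing, and use the flat end of the profile as your control.

Include heat-only, nanobody-without-target and unshocked animals, rearing at 18°C if expression leaks. Stain for untagged Dishevelled, since blots miss relocation. Try zero, one and two endogenous copies, as it is unclear whether two would protect.

Then photobleach several partners, including Frizzled and Flamingo, taking prebleach intensity × (1 − normalized recovery plateau) as the stable amount. Confirm with protease-cleavable Dishevelled, and make sure partner totals, E-cadherin and the cytoskeleton haven't changed.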